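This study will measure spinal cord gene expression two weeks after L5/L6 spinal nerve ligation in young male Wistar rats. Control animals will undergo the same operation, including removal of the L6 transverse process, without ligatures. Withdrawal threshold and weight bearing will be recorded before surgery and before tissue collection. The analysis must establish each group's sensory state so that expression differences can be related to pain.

Sham recovery will be tested as a separate outcome. Two weeks after this operation, at least some young male Wistar shams show more mechanical hyperalgesia in the operated-side paw than naive rats, although threshold and weight bearing do not detectably differ. Because findings vary between laboratories, we will check our cohort against age-matched naive rats tested on the same days.

At baseline and day 14, responses to ascending von Frey filaments will be graded from 0 (none) to 4 (licking or biting), using coded videos that conceal the back. We will plot mean grade against force and calculate the area above both the preoperative threshold force and a grade of 1.2. Each rat's outcome will be its endpoint area minus its baseline area. Negative values will be retained, since zeroing them inflates means.

Before unblinding, we will set a margin of meaningful excess from naive test-retest variability. Shams will count as recovered on this measure only if ligated rats score high and the entire sham-minus-naive confidence interval falls below that margin. Otherwise, we will report expression against both control groups and make no claim of recovery.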